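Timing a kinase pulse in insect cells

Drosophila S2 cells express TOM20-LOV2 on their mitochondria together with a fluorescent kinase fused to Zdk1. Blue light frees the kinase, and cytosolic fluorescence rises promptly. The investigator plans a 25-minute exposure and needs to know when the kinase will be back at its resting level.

It may not get back. LOV2 resets in tens of seconds, but plain TOM20-LOV2 tends to aggregate, so cargo can leave normally yet rebind poorly. Pilot the full exposure and, after bleach correction, divide each cell's fall in darkness by its rise in light. Values near one justify keeping the anchor. Otherwise, insert moxBFP, flanked by coiled-coil linkers, between TOM20 and LOV2. Even then, budget for losing half the cells, and report exclusions. That allowance rests on one cargo in human cells, so check it in yours.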